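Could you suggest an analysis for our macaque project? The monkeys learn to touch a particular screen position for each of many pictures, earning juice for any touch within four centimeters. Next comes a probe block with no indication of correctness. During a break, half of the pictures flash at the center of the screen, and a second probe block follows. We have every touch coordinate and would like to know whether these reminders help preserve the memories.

Make your main measurement the distance from each picture's first probe touch to its second. Your reward window gives a monkey little reason to correct a habitual miss of two centimeters, and a central flash does not reveal the target. Any memory it refreshes is presumably the animal's own version.

A touch could travel from two centimeters above the target to two centimeters right of it, a move of nearly three centimeters, with no change in accuracy. Adjusting for first-probe error cannot reveal that movement.

Begin by discarding pictures that were probably guessed on the first probe, using a cutoff of the animal's mean error plus two standard deviations. Balance the remaining reminded and unreminded pictures on that error.

For target (xs, ys) and successive touches (x1, y1) and (x2, y2), calculate these scores, declaring the first as primary in advance:

drift = sqrt((x2 − x1)² + (y2 − y1)²)

error = sqrt((x2 − xs)² + (y2 − ys)²)

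Next, find out whether your monkeys really keep their misses, because the support for this comes from people. With the conditions combined, average drift should be below average error in most animals. Otherwise, the first touches may differ from the targets mostly through sloppy reaching, and you should use error. Make that choice before examining the reminders.

Then subtract reminded from unreminded mean drift within each monkey and test those differences against zero. Values above zero point to stabilization.

Finally, allow for random pokes. Model second-probe touches as a mixture of a two-dimensional Gaussian around the first touch and a uniform density of 1/screen area, combining animals if trials are scarce. Label a touch remembered when the Gaussian is its likelier source, and compare the conditions' rates. Repeat with the Gaussian around the target.

Publish accuracy alongside drift, as consistency does not imply correctness. Better sensitivity is plausible but unproven, so compare the two effects directly if you want to claim it.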